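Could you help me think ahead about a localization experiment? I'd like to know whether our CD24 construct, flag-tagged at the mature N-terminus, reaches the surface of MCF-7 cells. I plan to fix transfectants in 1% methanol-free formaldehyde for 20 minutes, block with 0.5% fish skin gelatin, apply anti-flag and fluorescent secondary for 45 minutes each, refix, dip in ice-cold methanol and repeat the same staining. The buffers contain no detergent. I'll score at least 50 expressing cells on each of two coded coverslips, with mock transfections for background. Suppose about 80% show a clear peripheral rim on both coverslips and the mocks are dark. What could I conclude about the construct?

Let's start with what ordinary fix-and-permeabilize staining was built around: sizeable proteins with plenty of lysines, which formaldehyde ties into a network that survives removal of the lipids. CD24 fits that picture poorly. We have roughly thirty heavily glycosylated residues, very few amines even with the tag, and only a GPI anchor holding them in the outer leaflet. So could we wash away the surface pool, even after fixation?

If we permeabilized first, we might well lose much of it. But follow the order here. We bind both antibodies while the membrane is still present, without detergent, and then refix. By the time methanol arrives, surface CD24 is marked by large, lysine-rich, crosslinked complexes. The antibodies may gather the still-mobile protein into patches, but that only moves it within the membrane. Some internal CD24 may be lost, which would not create a rim.

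Next, since both rounds use the same label, could an internal pool be posing as surface? We would need tagged protein packed just beneath the plasma membrane, around the cell outline, in most expressing cells. Retained protein normally gives a reticular ER pattern, a nuclear envelope ring or a perinuclear Golgi patch, so that is unlikely. The dark mocks also argue against antibody simply sticking to cell edges.

We can therefore conclude that the flag-tagged construct reaches the plasma membrane of MCF-7 cells, with a clear surface pattern in about 80% of detectably expressing cells. That figure counts cells and does not tell us what fraction of the protein is at the surface, and any beading along the rim should not be read as native clustering. For the question you are asking, the protocol works as planned.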